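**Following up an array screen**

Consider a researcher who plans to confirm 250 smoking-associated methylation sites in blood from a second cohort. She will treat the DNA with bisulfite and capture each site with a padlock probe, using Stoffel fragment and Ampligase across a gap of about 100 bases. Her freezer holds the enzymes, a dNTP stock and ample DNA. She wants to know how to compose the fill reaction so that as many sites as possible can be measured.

It is natural to supply nucleotides generously, yet here 500 nM dNTPs can produce a smaller proportion of insert-bearing reads than 5–50 nM. She should begin at 50 nM and allow 16 hours at 50 °C for the fill.

This behavior is not uniform across laboratories, so she should also capture her blood DNA at 5 nM, 500 nM and any level her lab normally uses, running every condition twice. Empty circles inflate library yield, so the comparison requires sequencing. She then adopts the concentration that gives the best insert fraction and site coverage at equal depth.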